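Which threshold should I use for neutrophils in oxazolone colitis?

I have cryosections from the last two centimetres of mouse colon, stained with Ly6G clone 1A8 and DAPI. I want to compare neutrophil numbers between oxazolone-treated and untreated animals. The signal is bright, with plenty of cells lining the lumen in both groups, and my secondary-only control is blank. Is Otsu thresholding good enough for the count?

No threshold will make that a neutrophil count. The cells lining the lumen are probably distal colonocytes, which really express Ly6G even in healthy mice, so your blank control cannot rule them out. Check healthy proximal colon, where epithelium should show little or none.

Restain for neutrophil elastase, EpCAM and DAPI. Exclude EpCAM-positive cells first, then count elastase-positive cells, scoring those within the epithelium manually. Untreated mice should come out near zero. If you cannot restain, limit automated counting to the lamina propria and submucosa.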